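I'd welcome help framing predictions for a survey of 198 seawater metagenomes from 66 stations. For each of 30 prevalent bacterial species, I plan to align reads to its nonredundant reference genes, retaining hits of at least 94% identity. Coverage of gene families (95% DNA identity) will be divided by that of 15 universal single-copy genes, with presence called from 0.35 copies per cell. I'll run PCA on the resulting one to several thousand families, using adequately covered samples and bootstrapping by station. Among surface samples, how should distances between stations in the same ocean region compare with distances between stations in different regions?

Surface stations in the same ocean region should, on average, lie closer together in the PCA than stations in different regions. Expect this for many of the 30 species, with varying strength and some overlap between regions.

Stations within a region tend to share water masses, temperature and nutrient supply. These select for similar accessory genes, such as those for phosphate or iron acquisition, and local mixing reinforces the resemblance. Distant regions with similar conditions may also cluster together. Normalising to single-copy genes means the distances reflect gene content rather than the abundance of the species.

The 95% clustering cutoff does determine whether divergent variants count as one family or several, but the same catalogue is applied to every sample without regard to location. Changing it moderately would alter the number of families and the sharpness of the clusters, but it is unlikely to create or reverse a geographic pattern spread across thousands of families. I would predict smaller within-region distances, using your station bootstrap to put an interval on the difference for each species.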